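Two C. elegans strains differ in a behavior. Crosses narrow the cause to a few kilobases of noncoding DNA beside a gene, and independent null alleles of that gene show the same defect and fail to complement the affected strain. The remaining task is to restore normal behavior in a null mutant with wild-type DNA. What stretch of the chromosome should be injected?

Crosses detect only sequence differences. An essential enhancer shared by both strains is therefore invisible to mapping, and could lie far away on either side. Rescue requires every essential element, so the mapped interval cannot set the transgene's boundaries.

Because a causal variant outside the gene suggests distant regulation, begin with:

Span = gene + roughly 25–40 kb per side.

That exceeds one fosmid, so co-inject overlapping fosmids, which can recombine in arrays, and test each alone. These flanks rest on one locus and may exceed your needs. Once rescue works, trim each end.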